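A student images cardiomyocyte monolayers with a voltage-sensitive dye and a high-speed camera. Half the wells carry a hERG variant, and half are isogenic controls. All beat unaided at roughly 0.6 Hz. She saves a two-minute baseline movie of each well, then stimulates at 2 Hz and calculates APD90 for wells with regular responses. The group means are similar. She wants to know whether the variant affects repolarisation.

**Which of her existing data should she analyse next, and why?**

She should analyse the baseline movies, averaging APD90 and cycle length over ten or more consecutive stable beats. An imposed rhythm can obscure a real difference, probably because each beat begins before the genotypes' late-diastolic voltages diverge. If the longer-APD group also beats more slowly, she should compare wells whose cycle lengths overlap.

**How should she change the stimulation?**

She should use 1 Hz and about 0.8 Hz, reporting how many wells of each genotype follow. At 2 Hz, wells with long action potentials may still be refractory when the next pulse arrives, so keeping only regular responders pulls the means together. Her repeat should prespecify baseline and stimulated APD90, with correction for two tests.

**What would support a diastolic explanation?**

She would expect a more depolarised take-off potential and a slower upstroke in unstimulated beats, with the take-off gap closing during stimulation. Uncalibrated dye signals give no absolute voltage, so this needs electrode recordings. The explanation remains tentative, and measuring hERG deactivation would help test it.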